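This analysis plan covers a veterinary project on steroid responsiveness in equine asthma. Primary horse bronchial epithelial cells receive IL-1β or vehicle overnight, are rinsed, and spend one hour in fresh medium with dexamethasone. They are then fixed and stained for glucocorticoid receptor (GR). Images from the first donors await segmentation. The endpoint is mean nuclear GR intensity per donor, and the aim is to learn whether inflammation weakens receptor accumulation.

The rinse removes IL-1β just as the steroid arrives. Inhibition appears to need both prior exposure and ongoing signaling, so an effect built overnight can vanish within that hour. We therefore expect the existing images to read near the steroid-only level. For the remaining donors, we will give IL-1β before the challenge, during it, in both phases or in neither, with identical rinses. Only continuous exposure is expected to lower nuclear GR, perhaps by 30%. That estimate rests on one lung cell line, so these four arms must establish whether horse cells behave similarly.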